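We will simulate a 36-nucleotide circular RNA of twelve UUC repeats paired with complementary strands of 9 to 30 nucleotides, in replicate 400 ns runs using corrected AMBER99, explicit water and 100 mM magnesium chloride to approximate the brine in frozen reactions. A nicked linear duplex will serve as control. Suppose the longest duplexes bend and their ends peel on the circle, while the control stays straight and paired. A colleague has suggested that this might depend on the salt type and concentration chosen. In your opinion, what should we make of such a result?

I would take the result as good evidence, within the model, that closing the template into a small circle strains a long duplex and that the strain is relieved by bending and end peeling. The choice of salt could shift the details, but it is unlikely to overturn that conclusion.

The main reason is geometry. A-form RNA rises roughly 0.28 nm per base pair, so a 30-base-pair duplex is a little over 8 nm long. The remaining six unpaired nucleotides can span only about 4 nm even when stretched, yet they must connect its ends. The duplex therefore cannot remain both straight and fully paired. With a persistence length of roughly 60 nm, double-stranded RNA is also costly to bend on this scale, which makes opening terminal pairs a natural way to release tension. Short duplexes leave a long, slack linker and should be largely unaffected.

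Your colleague is right that ions influence stiffness and pairing stability. Magnesium also exchanges its bound water too slowly to equilibrate fully in 400 ns. These effects could alter the bend angle, the number of opened pairs and the length at which peeling starts, but they cannot remove a mismatch of several nanometres. Moreover, 100 mM magnesium chloride generally stabilises duplexes, and the linear control experiences the same ions and force field. Its staying straight and paired points to circular closure as the cause.

If the behaviour recurs across replicates, it is reasonable to report that strain builds as the complementary strand lengthens and favours fraying, offering a plausible way for strand displacement to begin on small circles. The exact extent and rate of peeling should be presented as specific to the simulated conditions. A salt series would refine those numbers, but the qualitative finding does not need one.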